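A co-expressed marker reports that cells were transduced, not that they contain the protein you care about. In retrovirally transduced primary human T cells, one peptide-binder chimeric antigen receptor (CAR) with a CD8 hinge and transmembrane domain is poorly expressed when linked through a P2A ribosome-skipping peptide to a truncated CD34 marker. More than half the cells stain for CD34, yet the culture gives no significant interferon-gamma response to target cells. The same CAR is expressed and functional without the marker cassette, and its CD28 hinge and transmembrane counterpart works with or without it. The failure therefore comes from lost expression, not from a hinge that cannot function. Because both marked cultures look well transduced, equalizing marker-positive cells would leave this expression failure looking like a difference in receptor design.

1. Check the CAR protein itself before normalizing on the marker. A western blot for its CD3ζ signaling domain is a workable way: run the exact marker-linked constructs side by side, at equal protein and similar marker-positive fractions, with an untransduced lane. The CAR runs above the cells' own CD3ζ, and a missing or much weaker CAR band in one construct means that the marker misreports its expression.

2. Lysing five million cells per condition and probing with 0.2 µg/mL anti-CD3ζ are conditions that work, with GAPDH as a loading control. The antibody detects any CAR carrying its epitope, whatever the binder or hinge. The blot measures total protein and does not establish surface display.

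3. If a marker-positive culture has little CAR, do not count its weak response against the design. Use a version without the marker cassette, the format in which this CD8-hinge CAR works. Compare both designs in that format, so that the cassette is not a second variable.

This failure is known for one construct, and its frequency with other binders, markers, linkers or vectors isn't established. Why expression is lost is unknown, and a cloning error or rearrangement in that particular vector remains a possible alternative to an effect of the cassette itself. Either way, marker staining misses the loss, and a working sibling construct does not vouch for the one you are testing. The marker remains fine for measuring transduction, and for normalizing constructs already shown to express comparable amounts of CAR per marker-positive cell. By default, read marker positivity as evidence of transduction only, and do not attribute a functional difference to receptor design until you have seen the CAR protein from each construct.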